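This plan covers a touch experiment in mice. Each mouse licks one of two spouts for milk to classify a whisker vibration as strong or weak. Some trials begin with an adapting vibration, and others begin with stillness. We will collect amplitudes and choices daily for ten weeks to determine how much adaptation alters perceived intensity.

Spout preference shifts every condition's choice curve, whereas adaptation shifts only its own. We will therefore interleave well-trained, unbiased no-adapter trials and fit cumulative normals with midpoint D for those and D + P for adapted trials, updating informative priors after each response. The rewarded strong/weak boundary will move by the estimated P on adapted trials, never by D.

A fixed boundary would teach mice to counteract adaptation, even with ambiguous amplitudes unrewarded, because the remaining errors are asymmetric. Since validation is sparse, we will first check recovery in simulated learners.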